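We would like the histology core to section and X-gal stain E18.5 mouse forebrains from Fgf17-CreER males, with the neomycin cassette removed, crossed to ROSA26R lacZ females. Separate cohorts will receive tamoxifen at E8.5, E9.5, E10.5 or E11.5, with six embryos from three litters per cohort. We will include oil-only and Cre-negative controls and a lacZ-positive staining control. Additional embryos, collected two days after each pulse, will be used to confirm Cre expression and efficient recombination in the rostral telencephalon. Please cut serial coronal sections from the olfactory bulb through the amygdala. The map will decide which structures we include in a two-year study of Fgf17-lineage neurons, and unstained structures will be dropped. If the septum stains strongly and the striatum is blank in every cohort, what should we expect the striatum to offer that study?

For a neuron to stain, its ancestor must have recombined the reporter, and the neuron itself must still express lacZ at E18.5. Your four pulse dates and early embryos address the first requirement well. What tests the second in the striatum? A blue septum and a positive control show that the stain works, but expression can vary with cell type and maturity, even from a locus regarded as ubiquitous. Descendants that settled in the neighbouring striatum and made little enzyme would be invisible in every cohort.

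ROSA26R often labels neurons well, but results are mixed between labs, so I would check it in this lineage before excluding a structure for two years. A blank would mean only that nothing was detected with this driver, timing and reporter, and the striatum might still offer lineage neurons.

Alongside the planned series, cross your males to a neuronal reporter at another locus, such as Tau-mGFP-nLacZ, using the same tamoxifen schedule and E18.5 section levels. Drop the striatum only if it lacks labelled cell bodies in that cross too.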